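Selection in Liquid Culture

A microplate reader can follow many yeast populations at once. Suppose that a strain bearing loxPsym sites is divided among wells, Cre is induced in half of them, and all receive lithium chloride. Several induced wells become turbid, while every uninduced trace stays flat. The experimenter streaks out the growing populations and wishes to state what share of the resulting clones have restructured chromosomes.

Flat control traces cannot supply that share. Induced wells also contain cells that avoided recombination and its damage, and these may dominate. Screen random clones by PCR across loxPsym sites, and sequence several that look unchanged. Report p + (1 − p)q with its uncertainty, where p is the share positive by PCR and q is the share of sequenced negatives found rearranged. In later runs, use a reporter that Cre flips heritably to Leu+, and omit leucine from the lithium medium. Continue genotyping, since flipping proves only that Cre acted.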